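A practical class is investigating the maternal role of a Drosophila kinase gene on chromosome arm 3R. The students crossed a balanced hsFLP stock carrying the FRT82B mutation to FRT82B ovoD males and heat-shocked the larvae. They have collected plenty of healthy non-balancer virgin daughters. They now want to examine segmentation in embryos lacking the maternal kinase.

**1. When would this scheme need replacing?**

It fails when the mutation is lethal over the ovoD chromosome, as grainyhead alleles are over the common 2R version. Clones are then made over FRT GFP, and dark embryos are hand-picked.

**2. Does that apply here?**

No. The class used a 3R insertion, and the required daughters are plentiful.

**3. What should the students do next?**

They should mate those daughters to wild-type males and collect embryos normally, confirming that unshocked controls are sterile. Because ovoD blocks nonrecombinant germlines, no sorting is needed.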